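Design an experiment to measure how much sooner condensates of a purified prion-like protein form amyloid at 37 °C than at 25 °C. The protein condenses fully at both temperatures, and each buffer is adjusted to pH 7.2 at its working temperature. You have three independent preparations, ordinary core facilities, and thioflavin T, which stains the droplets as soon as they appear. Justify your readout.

Model answer. Warming can shift a buffer's pH, but the separate adjustments remove that difference. The harder problem is a marker that is visible before the process has begun. Its presence then dates nothing, and there is no guarantee that it will look stronger afterwards.

Counting stained droplets would thus put conversion at time zero. Waiting for them to brighten or deform could yield "never" at both temperatures, concealing a real difference. In at least one protein, unexplained so far, round droplets of seemingly constant brightness persist while the sample forms amyloid.

I would therefore measure fluorescence from entire wells, using 20 µM dye and one sealed plate per temperature, with matched agitation. Readings would start at mixing and repeat every 15 minutes. After blank subtraction, I would calculate f(t) = (F(t) − F0)/(Fplateau − F0) for clearly rising curves, where F0 is the fresh-condensate signal, and compare the times at which f = 0.5 across the three preparations. At each temperature, electron microscopy before and after ageing must confirm that unbranched fibrils have appeared.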